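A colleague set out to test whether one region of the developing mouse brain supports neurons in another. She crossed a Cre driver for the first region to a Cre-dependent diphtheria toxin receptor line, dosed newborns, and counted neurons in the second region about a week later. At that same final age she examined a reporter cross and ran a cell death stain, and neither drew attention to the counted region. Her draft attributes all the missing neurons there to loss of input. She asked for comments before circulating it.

The conclusion is premature, because both checks were made at the end. A blank reporter image feels decisive, given that recombination cannot be undone. Yet detectable label can vanish within a week, and weakly expressing cells can carry enough receptor to be killed. The quiet death stain is no safer, since dead cells are quickly removed. The toxin could have eliminated something like half of a local population without either check revealing it.

The most important addition is a reporter series from the age of injection. It should cover the counted region as well as the intended target and other sites of driver activity. Every population with even a trace of label is a candidate for direct killing. Counts must then confirm the loss, as some labeled populations are largely spared.

Second, she should stain for dying cells and microglial accumulation on each day between dosing and collection. Unintended death can reach its height five to six days after the dose and return almost to baseline by the seventh, so adding one early sample would not be enough. This schedule is poorly established beyond one driver dosed at birth, and hers may differ.

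Third, she should count survivors in every layer or subdivision within strips of constant width. Each result should be given as 100 × ablated count / control count, against toxin-treated Cre-negative littermates. Her specificity controls must be populations that lacked label when the toxin was given.

Fourth, she should recreate the intended lesion independently of the driver, for example by electroporating the receptor into the first region in embryos and dosing at birth. Fifth, she should ablate any unintended population on its own. A deficit belongs to the intended target if it appears after the former manipulation and not after the latter.

Meanwhile, the draft should describe losses in any early-labeled population as probably direct, while allowing that disconnection may play a part.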